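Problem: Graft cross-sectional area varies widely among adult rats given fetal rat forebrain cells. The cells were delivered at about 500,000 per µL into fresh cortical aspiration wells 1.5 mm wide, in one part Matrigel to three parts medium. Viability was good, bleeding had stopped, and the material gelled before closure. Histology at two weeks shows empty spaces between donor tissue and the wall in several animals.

Remedy: Try one part Matrigel to four parts medium, allowing 10-30 minutes before sealing. Although probably under the customary 3-4 mg/mL for firmness, this mixture can hold a dense, confined suspension. Adding Matrigel is unlikely to close the spaces, since both 1:3 and 1:2 are prone to poor contact and irregular size. Thinning to 1:5 tends to reduce area but may improve vessel density. This advice comes from mice and does not hold in every laboratory, so retitrate from 1:3 to 1:5 in your rats, scoring area, spaces and vessels.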